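CD4-Cre is meant to delete a chosen gene from all of a mouse's T cells. A few CD8 cells escape, and if the mutants dwindle with age, these intact cells can multiply and conceal the loss. Whenever a genetic tool's intended reach is taken for its actual reach, the cells it misses get misclassified.

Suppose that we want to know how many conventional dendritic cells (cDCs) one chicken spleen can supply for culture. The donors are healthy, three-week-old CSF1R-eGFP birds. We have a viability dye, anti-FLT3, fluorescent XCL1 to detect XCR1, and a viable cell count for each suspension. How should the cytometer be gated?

Here the tool we might trust to reach every cell is the reporter, and any cDC it misses would be classed as something else. Nothing has to multiply, as it does in the mouse: a green gate would simply understate the supply.

In these birds, about 20% of splenic cDCs are eGFP-negative or low, for unknown reasons, although they carry as much surface CSF1R as the others. Therefore plot FLT3 against XCR1 for all live singlets, and keep the FLT3-high, XCR1-positive cluster. Divide its events by the live singlet events, and multiply by the viable cells recovered. Display eGFP only afterwards, and include both fractions in the yield.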